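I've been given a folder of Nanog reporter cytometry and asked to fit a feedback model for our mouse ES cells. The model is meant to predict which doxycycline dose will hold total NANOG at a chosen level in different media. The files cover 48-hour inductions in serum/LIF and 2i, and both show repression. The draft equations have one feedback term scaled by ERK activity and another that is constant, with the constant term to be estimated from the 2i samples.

The dose predictions hinge on that constant term, and fitting it this way assumes ERK activity is zero in 2i. Yet CHIR99021 lets phosphorylated ERK climb back from about eight hours after a feed, with or without doxycycline. I could end up modelling ERK-driven repression as permanent feedback, then recommending too much doxycycline wherever ERK really is off.

Before fitting, I'll request serum/LIF cultures adapted for two passages to 1 µM PD0325901 alone, beside vehicle, 3 µM CHIR99021, and the combination. Each needs confirmed induction, its own uninduced control, and at least three biological replicates. My input will be 1 − (induced/uninduced), calculated from background-subtracted medians.

I also want phosphorylated and total ERK blots at 1, 4, 8, 12, 16, and 24 hours after each feed. Labs don't all agree about the rebound, so I should measure ours.

If PD0325901 alone sustains suppression, I'll estimate the constant term there, expecting something near zero. The 2i data will get a time-varying ERK input from the blots. Only then will I calculate doses.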